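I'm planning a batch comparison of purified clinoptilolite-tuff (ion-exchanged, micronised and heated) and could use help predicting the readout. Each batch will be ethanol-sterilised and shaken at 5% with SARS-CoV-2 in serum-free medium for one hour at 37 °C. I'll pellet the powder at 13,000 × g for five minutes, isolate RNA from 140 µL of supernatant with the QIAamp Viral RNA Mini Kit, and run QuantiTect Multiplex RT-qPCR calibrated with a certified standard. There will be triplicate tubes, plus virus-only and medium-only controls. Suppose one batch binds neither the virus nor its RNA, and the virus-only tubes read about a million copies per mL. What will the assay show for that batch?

The mineral tubes differ from your virus-only tubes in whatever the powder leaves in the supernatant, and neither the certified standard nor the medium-only control would reveal an effect of that.

One possibility is inhibition of reverse transcription or PCR. Clinoptilolite exchanges cations with the medium and may release traces of aluminium and silicate. However, you are extracting the RNA first, and the column washes remove soluble salts well. An apparent tenfold removal would need a delay of about 3.3 cycles, and even a twofold loss needs a full cycle. Leachate from a purified, poorly soluble mineral is unlikely to do that after extraction.

Fine particles deserve separate thought, because an aluminosilicate that ignores RNA in medium could bind it in guanidinium and ethanol. By a rough settling estimate, though, your spin clears mineral particles down to about 0.1–0.2 µm, while leaving most of the much less dense virions suspended. Very little mineral should remain, and the kit's carrier RNA would compete for its surface. Sampling well clear of the pellet should keep this loss small.

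The powder could also change the concentration by taking up water, but 50 mg per mL would absorb only roughly 5–10 µL, a shift of about 1% at most. Incubation, tube-wall and centrifugation losses should largely cancel, provided the virus-only tubes are shaken and spun alike.

I would expect that batch to read about a million copies per mL, matching the virus-only tubes within ordinary extraction and qPCR scatter, roughly twofold or better, with the medium-only control negative. Each extraction starts with about 140,000 copies, comfortably above the detection limit. The assay should correctly show no appreciable removal.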